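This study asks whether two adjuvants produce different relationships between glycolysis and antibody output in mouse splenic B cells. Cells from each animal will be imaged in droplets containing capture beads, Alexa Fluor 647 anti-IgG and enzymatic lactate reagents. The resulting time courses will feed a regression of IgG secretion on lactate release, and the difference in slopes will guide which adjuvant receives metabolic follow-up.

Probe stability will be assessed before any regression. Lactate reagents can cause a large, immunization-dependent subset of B cells to destroy the dye's fluorescence. Scoring them as zero could manufacture a slope, while omitting them preferentially removes high lactate producers.

Every animal's cells will therefore be run with and without lactate reagents and imaged at ten-minute intervals. Because bead ratios can obscure fading, we will use whole-droplet signal to calculate percentage loss: 100 × (first value − minimum thereafter) / first value. Droplets exceeding the median plus three standard deviations of occupied, reagent-free controls will be flagged and checked for tracking and stitching errors.

Empty neighbors and lactate-spiked, cell-free droplets will control for bleaching and reagent chemistry. A diagnostic aliquot receiving 10 mM N-acetylcysteine, for 30 minutes beforehand and within droplets, will test whether flagging returns to baseline.

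Flagged cells' IgG will be coded unmeasurable, with their frequency and lactate distribution reported by adjuvant. Unflagged secretor frequencies and rates will be compared with reagent-free values to gauge selection. If flagging is substantial, population IgG will come from reagent-free runs, and slopes will describe only unflagged cells and will not determine the adjuvant choice.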